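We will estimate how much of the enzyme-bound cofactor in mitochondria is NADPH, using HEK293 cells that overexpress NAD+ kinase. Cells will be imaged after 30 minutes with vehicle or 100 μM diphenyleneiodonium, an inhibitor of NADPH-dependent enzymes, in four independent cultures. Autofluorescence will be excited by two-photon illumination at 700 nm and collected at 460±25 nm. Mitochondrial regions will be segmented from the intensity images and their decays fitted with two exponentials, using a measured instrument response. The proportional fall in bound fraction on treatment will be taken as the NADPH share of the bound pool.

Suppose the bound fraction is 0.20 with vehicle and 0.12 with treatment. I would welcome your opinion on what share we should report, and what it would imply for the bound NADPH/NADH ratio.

The arithmetic is tempting: a fall from 0.20 to 0.12 is 40 percent, which would give a bound NADPH/NADH ratio of about 0.67. But I need to ask what the bound fraction responds to. It is the long-lived amplitude divided by the total amplitude, with NADH and NADPH both contributing at 460 nm. It falls when bound cofactor is released, but also when free cofactor accumulates. The calculation requires the drug to release essentially all bound NADPH while leaving NADH alone.

Would diphenyleneiodonium do that? It reacts with reduced flavins, and stopping an enzyme that way need not displace its NADPH. Nor would it empty the sites on non-flavin enzymes such as isocitrate dehydrogenase. More seriously, it inhibits respiratory complex I at concentrations well below 100 μM. After 30 minutes, I would expect mitochondrial NADH oxidation to be largely blocked and free NADH to have built up.

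So what would I see if there were no bound NADPH at all? Starting with 20 units bound and 80 free, I only need the free pool to rise to about 147 to get 0.12, with nothing displaced. That is a roughly 1.7-fold increase in total reduced cofactor, which is plausible with respiratory blockade. This effect could account for the whole result, and overexpressing NAD+ kinase does not prevent it.

I would therefore report no NADPH share and no ratio from these data, only a fall in bound fraction that most likely reflects NADH accumulation. I would check the existing images for increased mitochondrial intensity, then test whether rotenone reproduces the fall and leaves diphenyleneiodonium little further effect. To estimate the share, I would use the bound lifetime in untreated cells, which lengthens with NADPH contribution, comparing overexpressing, control and knockdown lines alongside biochemical measurements and treating the result as model-dependent.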